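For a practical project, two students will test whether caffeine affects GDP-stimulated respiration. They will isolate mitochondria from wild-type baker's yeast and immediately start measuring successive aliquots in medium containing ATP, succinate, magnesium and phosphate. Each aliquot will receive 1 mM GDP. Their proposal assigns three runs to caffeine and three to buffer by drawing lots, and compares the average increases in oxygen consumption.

**1. Why could this proposal show an effect even if caffeine has none?**

The earliest trace can rise to about 2.3 times baseline, while later ones hold near 1.25 times for hours. In relative units, one group gets increments of 5, 1 and 1, and the other gets 1, 1 and 1. Drawing lots only determines whether caffeine looks stimulatory or inhibitory.

**2. How should the students revise it?**

They should reserve an untreated first GDP trace for separate reporting and record all times since isolation. Beginning 15–30 minutes later, they should repeat buffer runs until two consecutive increments, each measured from its own baseline, agree within ordinary repeatability. Only the balanced caffeine and buffer runs that follow are averaged, with replication chosen from the scatter. A concluding buffer run checks that the level held.

**3. Could half an hour on ice replace the preliminary runs?**

They cannot assume so. The evidence covers one strain in one laboratory and does not distinguish waiting from run order. Their own repeated controls must demonstrate the plateau.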